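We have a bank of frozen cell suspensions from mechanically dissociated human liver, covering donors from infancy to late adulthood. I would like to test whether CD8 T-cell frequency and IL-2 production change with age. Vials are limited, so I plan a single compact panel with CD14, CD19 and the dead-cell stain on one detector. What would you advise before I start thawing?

Free up a detector for CD14 alone. A donor-dependent share of real liver CD8 T cells carries it, and these cells make more IL-2 without stimulation than their neighbours. Pooling CD14 with other markers would remove them with no reliable way back.

Labs differ in how many they find, and they can be scarce in frozen, mechanically dissociated material, including that from young children. Whether age, handling or something else is responsible is unsettled, so your preparation method alone does not make the exclusion safe.

Begin with a few vials spanning your age range. Block Fc receptors, then gate live, single CD45+CD3+CD8+ cells of lymphocyte size that lack CD4, CD19 and CD56. Define CD14 positivity against a fluorescence-minus-one sample. Read each file twice, once retaining and once removing CD14-positive events, and compare CD8 frequency and the IL-2-positive percentage. This tells you how much these cells matter in your bank.

Then run the remaining vials with the same panel, and plot the totals against age with the CD14-positive T cells retained.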